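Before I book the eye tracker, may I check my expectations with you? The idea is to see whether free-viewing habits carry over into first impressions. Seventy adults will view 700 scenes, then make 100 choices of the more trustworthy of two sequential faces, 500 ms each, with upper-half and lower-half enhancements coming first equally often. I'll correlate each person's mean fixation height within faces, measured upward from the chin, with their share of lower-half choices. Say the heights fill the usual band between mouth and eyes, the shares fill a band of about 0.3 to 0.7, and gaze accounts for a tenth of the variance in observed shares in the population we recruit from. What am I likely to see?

A correlation's size is the square root of the variance explained, so a tenth gives about 0.32. Since you specified observed shares, choice noise is already included. Height runs upward, so if people favour the half they habitually fixate, the sign will be negative. Could a few extreme participants create or distort that? They would need to sit far from everyone else, and with seventy people filling two bounded bands, nobody has that leverage.

You're likely to see a loose downward cloud with r near −0.3, falling between roughly −0.1 and −0.5 in 95% of samples. That gives you about three chances in four of reaching two-sided p < 0.05.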